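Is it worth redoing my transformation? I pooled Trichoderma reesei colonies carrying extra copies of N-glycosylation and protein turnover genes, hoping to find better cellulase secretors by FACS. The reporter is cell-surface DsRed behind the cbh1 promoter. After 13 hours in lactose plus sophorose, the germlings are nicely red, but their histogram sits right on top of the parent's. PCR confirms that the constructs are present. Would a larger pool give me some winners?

You may already have winners. Glycosylation and turnover likely become bottlenecks later, when enzyme export is intense, so a bigger pool could look equally flat at 13 hours.

Pregrow your existing pool and parent in glucose, shift both to 2% cellulose for three days, then make protoplasts so the material is sortable. Don't let the surface reporter deter you, since digested cells stay red enough. Collect those exceeding the parent into glucose medium with 1 M sorbitol. Three days isn't an established optimum, so extend induction if needed, and verify secretion in shake flasks.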